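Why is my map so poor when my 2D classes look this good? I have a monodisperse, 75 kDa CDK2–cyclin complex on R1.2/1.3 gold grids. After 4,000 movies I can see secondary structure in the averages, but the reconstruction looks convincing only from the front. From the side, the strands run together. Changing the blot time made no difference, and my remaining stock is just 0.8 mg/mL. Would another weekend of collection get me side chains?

Probably not, because this looks like severe preferred orientation and extra movies would repeat the same view. Tilting a single view by 30° fills only half of Fourier space, and detergent often needs more concentrated protein. Make new grids at 0.4 mg/mL, adding 200 µM of the cyclin B1-like additive peptide (21 residues, lysine-rich) on ice before plunging. It has not been widely validated, so freeze an untreated control too. Process 500 or more movies from each in 3D, and book the weekend only once angular coverage is broad and the sideways blur has gone.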